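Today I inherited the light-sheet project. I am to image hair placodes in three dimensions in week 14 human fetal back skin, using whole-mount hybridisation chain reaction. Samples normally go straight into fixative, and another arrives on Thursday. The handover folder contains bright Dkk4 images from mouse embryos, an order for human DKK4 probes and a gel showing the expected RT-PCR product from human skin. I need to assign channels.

I should give EDAR the main channel and expect the DKK4 channel to be empty. Unlike mouse placodes, native human ones contain too little DKK4 to stain, although PCR can amplify traces.

To make a blank interpretable, I will culture some of Thursday's skin for about 20 hours with WNT3A (250 ng/mL) and RSPO2 (500 ng/mL), and some with vehicle. Clear induction, alongside unstained EDAR-positive native placodes, will justify writing "below detection". Without induction, I must troubleshoot first. Evidence for this is sparse, so I want those controls in my own whole mounts.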